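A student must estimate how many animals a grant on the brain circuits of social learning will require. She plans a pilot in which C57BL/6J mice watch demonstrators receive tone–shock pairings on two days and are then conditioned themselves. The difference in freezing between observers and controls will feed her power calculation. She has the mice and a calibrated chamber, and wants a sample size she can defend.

Keep observers and controls with familiar cagemates before and between sessions, in both the pilot and the main experiment.

**Why not isolate them to sharpen social interest?** Isolation from 24 hours before observation weakens observers' later acquisition. Limit separation to procedures, including roughly 15 minutes before testing.

**How could isolation affect her estimate?** Sample size scales with variance divided by the squared difference, so any lost difference is costly. Halving it would roughly quadruple the animals needed.

**Is the loss known precisely?** No, evidence is sparse. Crossing housing with observation would let her estimate it.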